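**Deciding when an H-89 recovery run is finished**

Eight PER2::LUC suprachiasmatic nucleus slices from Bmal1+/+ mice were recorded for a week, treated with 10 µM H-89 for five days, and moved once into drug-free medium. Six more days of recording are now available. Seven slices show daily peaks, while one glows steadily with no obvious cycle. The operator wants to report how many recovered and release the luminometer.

Score the existing traces and finish the run. A single medium change can underestimate recovery when Bmal1-null slices have spent days in H-89 or MDL-12,330A. Those mutants, whose rhythms depend on coupling between cells, usually stay arrhythmic until a second change. These slices, however, are Bmal1+/+. Wild-type tissue normally resumes cycling immediately after one washout, so six days is a fair test and there is no reason to schedule another.

Subtract the baseline drift from each trace and look for repeated peaks, without counting a lone peak just after the transfer as recovery. Measure the peak-to-peak intervals and compare them with that slice's pretreatment values. Expect about 24 hours, with variation of roughly an hour. If the seven cycling slices pass, report that seven of eight recovered after one washout.

Treat the remaining slice as you would any isolated failure. Confirm that it was rhythmic before treatment, inspect it for drying, damage or contamination, and run your usual viability check. Its steady glow does not count as a rhythm.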